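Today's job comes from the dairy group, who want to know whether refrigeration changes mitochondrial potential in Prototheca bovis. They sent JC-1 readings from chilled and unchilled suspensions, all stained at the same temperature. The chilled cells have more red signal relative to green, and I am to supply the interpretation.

Most people would first compare the ratios and conclude that chilling hyperpolarizes. However, limited evidence in the related P. wickerhamii shows that even depolarizing CCCP can raise this ratio. Whether that happens here needs testing. I'll restain both groups alongside CCCP and vehicle, subtract background, and divide the CCCP red/green ratio by the vehicle ratio. A value clearly under 1 supports the conventional reading, pending a second validated probe. Otherwise, or without that control, I can report only a possible mitochondrial perturbation, with no direction assigned.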